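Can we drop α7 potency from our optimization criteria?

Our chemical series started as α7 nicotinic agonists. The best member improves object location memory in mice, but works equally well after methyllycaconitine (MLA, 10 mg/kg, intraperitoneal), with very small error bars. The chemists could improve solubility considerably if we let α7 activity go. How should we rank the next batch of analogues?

Best answer: Keep ranking on α7 potency for now, because you could be removing the activity that makes the series work.

Little MLA reaches the brain, and your dose might cover just a sixth of the receptors. With simple competition, blocking a fraction f raises the agonist requirement by 1/(1 − f). That means about 1.2-fold at 16% occupancy, against 50-fold at 98%. Small error bars cannot rescue such a weak challenge.

Retest with a blocker you have shown to nearly saturate brain α7. NS-6740 at 10 mg/kg subcutaneously is a good candidate. The low MLA estimate rests on little data, and MLA does work in some labs, so measure both. Using your behavioral route and timing, calculate occupancy from forebrain radioligand binding as 1 − (treated specific binding/vehicle specific binding).

Confirm that NS-6740 inhibits your lead's α7 currents and spares its other targets, particularly 5-HT3A. Then challenge a low, reliably active lead dose. The blocker should stop a reference agonist without itself altering memory or exploration. Consider trading away potency only if your effect survives this test.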